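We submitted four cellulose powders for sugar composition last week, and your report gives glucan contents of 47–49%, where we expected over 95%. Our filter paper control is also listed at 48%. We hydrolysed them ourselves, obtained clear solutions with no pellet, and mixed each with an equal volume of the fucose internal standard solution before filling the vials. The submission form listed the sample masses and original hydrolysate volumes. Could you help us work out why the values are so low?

The likeliest cause is that the 1:1 dilution with fucose was missed in our calculation, since the form gave the original volumes. Doubling gives 94–98%, and 96% for the filter paper. Clear solutions and uniform results argue against incomplete hydrolysis.

1. Please send us the fucose stock concentration and the volumes mixed.
2. We will check the dilution factor and the fucose concentration entered for samples and standards. If the dilution was missed, we will reissue the report without needing a rerun.
3. If it was already included, we will compare fucose peak areas. Areas twice as large in your samples as in our standards would indicate an internal standard mismatch, which also halves the result.

If neither explains it, send some unspiked filter paper hydrolysate for us to run against fresh glucose standards.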